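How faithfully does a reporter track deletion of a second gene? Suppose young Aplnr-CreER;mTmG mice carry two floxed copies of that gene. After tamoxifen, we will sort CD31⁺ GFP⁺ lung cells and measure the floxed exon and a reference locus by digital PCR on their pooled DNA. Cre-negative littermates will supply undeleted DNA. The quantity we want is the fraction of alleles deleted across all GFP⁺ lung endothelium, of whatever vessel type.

Start with what each cell puts into the tube. N diploid cells contribute 2N reference copies. If a fraction d of their floxed alleles is deleted, they also contribute 2N(1 − d) intact exons. The ratio of exon to reference is therefore proportional to 1 − d. Calling that ratio R in the sort and R₀ in undeleted DNA gives

d = 1 − R/R₀.

This is an average over the sorted cell types, weighted by their numbers. In mouse lung, Aplnr-CreER labels mostly general capillary (gCap) cells, along with some arterial and venous endothelium. Trouble arises when such an average is assigned to gCap cells alone, because the tube then holds cells outside the population being described.

Here the population being described is all GFP⁺ endothelium. A labeled venous cell belongs to it just as a labeled capillary cell does, so the derivation holds whatever their proportions.

Sort as planned, calculate d for each mouse, and report the mean and spread as the deletion efficiency in GFP⁺ lung endothelium.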